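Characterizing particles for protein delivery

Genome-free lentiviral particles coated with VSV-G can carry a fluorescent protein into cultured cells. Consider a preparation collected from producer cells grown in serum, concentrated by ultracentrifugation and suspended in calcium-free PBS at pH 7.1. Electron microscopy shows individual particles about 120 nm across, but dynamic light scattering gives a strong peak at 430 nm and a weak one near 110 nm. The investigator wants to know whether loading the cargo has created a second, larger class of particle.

Light scattering sizes whatever moves as a unit, so a large peak need not mean large individual particles. VSV-G lentiviral vectors can gather into 400-500 nm clusters in this buffer once purification strips away the serum proteins that keep them apart. Envelope glycans seem responsible, although that mechanism is less certain than the clustering. The evidence comes from one laboratory's vectors, so its application to genome-free particles must be tested.

Begin with unfiltered sample, filtered diluent and a mock harvest taken through the same process. Lock the attenuator and measurement position, and compare both correlation curves and distributions. Define R as the intensity of the large peak divided by that of the free-particle peak. A high R does not mean that most objects are large, because large ones scatter disproportionately.

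The central experiment varies the amount of serum available to each particle. Make undiluted, threefold and tenfold aliquots, and titrate each to 10% serum, allowing for carryover and keeping the pH under 7.4. Clusters should give way to a signal around 60-100 nm, most readily in the dilute aliquots. Intrinsically large particles should persist.

A falling R is insufficient proof, since serum contributes its own peaks near 10 and 60 nm. Put portions through a 0.2 µm filter and compare scattering and p24 capsid protein before and after. Dispersed material passes, while clusters are retained. Separately, check that magnetic beads with anti-VSV-G antibody remove the large peak from untreated sample.

Two complications deserve attention. Serum may fail to disperse particles with high-mannose envelopes. Also, serum with calcium above about pH 7.4 can give one 200 nm peak and erase the 10 nm peak. Identify that state by testing prevention with EDTA and examining particle-free medium.

Only then compare loaded and unloaded particles, at equal serum per particle, pH, calcium and standing time.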